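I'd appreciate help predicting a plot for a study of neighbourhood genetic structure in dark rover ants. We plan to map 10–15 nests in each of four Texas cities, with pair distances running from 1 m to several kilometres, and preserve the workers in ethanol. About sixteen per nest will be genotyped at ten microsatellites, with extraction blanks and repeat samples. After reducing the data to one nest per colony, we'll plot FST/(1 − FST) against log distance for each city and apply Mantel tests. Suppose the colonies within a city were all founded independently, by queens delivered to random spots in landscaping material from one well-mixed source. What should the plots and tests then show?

Pairwise FST measures how much two samples differ in allele frequencies. Your samples are families of workers, so it mostly reflects which alleles each colony's parents happened to carry. It rises with distance when neighbouring colonies have more closely related founders than distant ones do, as happens when queens settle near their birthplace over successive generations. The Mantel test looks for that association by shuffling colonies among locations.

In your scenario, delivery has already done the shuffling. Colonies 1 m apart are no more related, on average, than colonies several kilometres apart, so each city should give a flat cloud of points, with a slope and Mantel r near zero.

Could a few kilometres be too short a span to reveal a rise? That would require founder relatedness to fall off over some longer distance within the city, and random placement from one mixed source creates no such trend at any scale. Sampling more widely would just extend the flat line.

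The cloud should sit well above zero, because nestmates are close relatives. With one singly mated queen per colony and unrelated parents, FST would be roughly 0.375, giving FST/(1 − FST) of about 0.6. More queens or mates would lower it. Expect considerable scatter, since each colony carries only a few parental alleles at each of the ten loci. Keeping one nest per colony removes the nearby, near-zero pairs that would otherwise tilt the line upwards.

With 10–15 colonies at most per city, the fitted slopes will wander a little either side of zero, and there is roughly a 19% chance that at least one of four tests reaches p < 0.05 by luck. The expected result is four flat, elevated plots with non-significant Mantel tests: distinct colonies, with no isolation by distance.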